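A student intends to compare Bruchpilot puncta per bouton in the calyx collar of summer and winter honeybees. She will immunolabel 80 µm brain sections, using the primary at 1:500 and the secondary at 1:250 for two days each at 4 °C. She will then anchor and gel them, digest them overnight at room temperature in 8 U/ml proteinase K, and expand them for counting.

Question 1. What should she add to her plan, and why?

She should repeat both incubations, unchanged, between digestion and expansion. Expanded sections generally give weaker signal, so puncta may be missed. Despite the protease, a second round improves the signal, though this is practical experience without systematic testing behind it.

Question 2. Could she save antibody by staining only after digestion?

She should keep the first round, because nobody has established that the later one is enough by itself.

Question 3. How should she decide whether the four extra days are worthwhile?

She should divide one brain's sections among single staining, repeated secondary, both antibodies repeated, and a control with two secondary rounds but no primary. She must image at equal settings and depth and correct for each gel's expansion, because larger gels dilute the label more. Brighter puncta with a dark control indicate a real gain. She should repeat both antibodies if that is best, repeat only secondary if it performs equally, and stain once if specific signal is no higher.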